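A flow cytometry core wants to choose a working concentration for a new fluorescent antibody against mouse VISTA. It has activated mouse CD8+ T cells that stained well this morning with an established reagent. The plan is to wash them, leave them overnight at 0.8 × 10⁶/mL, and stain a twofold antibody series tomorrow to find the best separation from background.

Specific fluorescence arises as surface VISTA per cell multiplied by the fraction bound by antibody. Titration varies the second factor, so the first must stay high. Yet these cells lose surface VISTA within a day below roughly 3 × 10⁶/mL, whereas crowded cultures retain it for at least three days. Tomorrow, every antibody concentration could look poor.

For N live cells in V mL, requiring N/V ≥ 3 × 10⁶ gives V ≤ N/(3 × 10⁶). Twelve million cells therefore get at most 4 mL. This cutoff comes from one laboratory, so recheck tomorrow with the established reagent.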